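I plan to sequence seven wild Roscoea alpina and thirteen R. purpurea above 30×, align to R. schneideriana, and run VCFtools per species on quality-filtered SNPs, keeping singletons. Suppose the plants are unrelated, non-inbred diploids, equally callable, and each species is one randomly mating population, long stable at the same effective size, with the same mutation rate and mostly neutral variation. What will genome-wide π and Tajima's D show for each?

I start from what a stable, neutral, randomly mating population should give. Expected pairwise diversity is 4Neμ, and both species share Ne and μ. Tajima's D compares that pairwise estimate with one based on the number of segregating sites, and here both estimate the same quantity.

Could seven plants against thirteen create a difference? I have 14 and 26 chromosomes, so I expect more SNPs in R. purpurea. The relevant harmonic sums are about 3.18 and 3.82, giving roughly 20% more segregating sites. But π is an average over pairs and is unbiased at either sample size, while D already includes that harmonic correction. The smaller sample only adds some noise, which largely averages out across a genome.

Next I wonder about aligning to a third species. Divergent regions may map poorly, and VCFtools' windowed π treats uncalled positions as invariant, lowering the absolute value. To create a species difference, though, that loss would have to be unequal, and the plants are equally callable. Fixed differences from R. schneideriana add nothing to within-species diversity, and D needs no ancestral allele assignment.

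Finally, losing rare variants would push D upwards, while false singletons would push it down. Either would have to affect a sizeable share of the rare variants, which seems unlikely above 30× with quality filtering and singletons retained.

So I expect essentially equal genome-wide π in the two species, near 4Neμ per callable base, and Tajima's D close to zero in both, with individual windows scattering on either side. I would express π per callable base, since averaging over SNPs alone would make the smaller sample look more diverse. The larger SNP count in R. purpurea will simply reflect its larger sample.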